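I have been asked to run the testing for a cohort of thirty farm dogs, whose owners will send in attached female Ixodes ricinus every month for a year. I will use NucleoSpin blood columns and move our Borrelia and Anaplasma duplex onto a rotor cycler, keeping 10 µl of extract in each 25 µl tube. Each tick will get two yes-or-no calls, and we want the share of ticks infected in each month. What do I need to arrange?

A flat trace can come from an infected tick, because extracts of females taken off pets can completely block this duplex at 10 µl. Changing the cycler leaves the tube's contents the same. Labs differ on this, so I'll spike both targets into reactions with about 20 of my negatives, at 10 and 2 µl, beside a spike-only control, and count each target's failures. If there are none, I'll carry on with spot checks. If 2 µl clears them, every extract negative for either target gets rerun at 2 µl before I calculate monthly figures.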